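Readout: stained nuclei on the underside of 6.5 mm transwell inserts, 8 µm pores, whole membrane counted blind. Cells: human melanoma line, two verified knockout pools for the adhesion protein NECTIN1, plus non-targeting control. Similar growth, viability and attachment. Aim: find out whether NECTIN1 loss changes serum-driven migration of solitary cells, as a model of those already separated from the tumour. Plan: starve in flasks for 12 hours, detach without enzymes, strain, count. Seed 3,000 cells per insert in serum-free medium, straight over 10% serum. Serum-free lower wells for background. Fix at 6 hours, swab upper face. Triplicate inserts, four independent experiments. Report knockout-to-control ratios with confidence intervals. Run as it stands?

The first requirement is that the cells really are solitary. A 6.5 mm insert has an area of about 33 mm², so 3,000 cells give roughly 90 per mm², or one per 100 µm square. With random settling, only about a tenth will have a neighbour within 20 µm, and straining limits clumps. Effects of NECTIN1 that need continuing cell contact will be largely absent, which suits a model of cells that have already left the tumour.

Sparse seeding could leave too few nuclei to count. However, even 5% migration gives 150 per insert, or 450 per triplicate, with a counting error near 5%. At 1%, that error is still only about 10% per experiment. Whole-membrane counting removes field sampling error, and the confidence intervals across four experiments will show what effect sizes remain plausible.

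The serum gradient must also last. Proteins diffuse roughly 1 to 2 mm in six hours, compared with a typical upper liquid depth of about 3 mm, so the gradient should weaken without disappearing. Pores are typically a few tens of micrometres apart and the membrane about 10 µm thick, distances a motile melanoma cell can cover within hours. Exhaustion of the upper population is unlikely in that time, since the cells must first settle, attach and squeeze through. Serum-free lower wells will show how much passage occurs without serum.

Finally, unequal counts might reflect something other than movement. Six hours allows little division, and growth, viability and attachment are similar. Enzyme-free detachment avoids cleaving NECTIN1 from control cells, while two verified pools reduce the risk of clonal or editing artefacts.

None of these concerns undermines the comparison of serum-driven migration in solitary cells. The experiment should be run as it stands.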